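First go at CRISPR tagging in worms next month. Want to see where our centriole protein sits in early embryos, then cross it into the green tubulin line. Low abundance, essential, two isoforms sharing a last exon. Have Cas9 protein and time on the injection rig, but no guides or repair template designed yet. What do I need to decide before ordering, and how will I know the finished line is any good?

Decide the terminus, fluorophore and guide first. I'd tag the shared C terminus, provided both isoforms use the same stop codon and that end isn't functionally important. Otherwise, try a shared, poorly conserved loop.

- Use worm-optimized mScarlet-I with a flexible linker, since it is bright, matures quickly and complements green tubulin.
- Order two guides cutting within about 10 bases of the stop.
- Make a PCR donor with 35-base homology arms and silent changes preventing recutting. Melt and cool it before injecting with a roller marker.

Keep two independent lines, sequence across the insertion and outcross twice. Homozygotes should have wild-type brood size and hatching, including at 25 °C. Expect dots at spindle poles and normal divisions, rechecking after the cross. If signal is undetectable, stain for the tag before giving up.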